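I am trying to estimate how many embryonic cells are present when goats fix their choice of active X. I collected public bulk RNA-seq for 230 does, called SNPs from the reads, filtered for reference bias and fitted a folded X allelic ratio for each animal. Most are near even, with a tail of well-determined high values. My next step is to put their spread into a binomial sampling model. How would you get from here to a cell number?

Run your unchanged pipeline on the two autosomes most similar in length to the X, and drop any doe with a folded estimate of 0.60 or more on either, before computing the spread. Some public samples are imbalanced on autosomes as well, for reasons still uncertain, and neither bias filtering nor a tight fit exposes them.

This matters because the model gives N = 0.25/V, where V is the mean of (μ − 0.5)² over animals and μ is the X estimate. A spurious 0.80 contributes nine times as much as a real 0.60, so a few such samples inflate V and make N too small.

Keep calling, depth thresholds and fitting identical, with at least ten SNPs per chromosome. Verify that your autosomes mostly fall at 0.50–0.60, and plot them against the X to see how much of your tail rises with them. Then calculate N from the passing does, with pseudoautosomal and escape regions removed.

Treat N as approximate, since ratios under 0.60 are poorly resolved and RNA-only calling misses near-complete skew.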